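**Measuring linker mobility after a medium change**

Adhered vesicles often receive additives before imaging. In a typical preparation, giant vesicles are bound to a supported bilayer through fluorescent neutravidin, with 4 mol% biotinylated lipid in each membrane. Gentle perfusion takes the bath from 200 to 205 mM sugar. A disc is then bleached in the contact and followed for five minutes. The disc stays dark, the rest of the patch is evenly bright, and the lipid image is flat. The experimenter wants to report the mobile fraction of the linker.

The standard recovery analysis is appropriate here. Absent recovery becomes misleading when it is used to predict behaviour under load, because hydraulic blisters can stretch apparently fixed bonds and push them aside intact. That requires an osmotic pressure jump above roughly c√(k·kBT), where c is bond density, k is bond stiffness and kBT is thermal energy. Biotin-neutravidin contacts barely blister even at 25 mM. This step is only 5 mM, and the flat lipid image agrees that nothing has opened.

Proceed as follows.

1. Define three regions: the bleached disc, an unbleached reference contact in the same field, and a background area outside any contact. The same regions can serve throughout, once stage drift is corrected.

2. Subtract the background from the mean disc and reference intensities in each frame.

3. Divide the disc signal by the reference signal to correct for fading during imaging. Scale this ratio so that its average before bleaching is 1, and call the result F.

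4. Take F₀ from the first frame after bleaching and F_end from the average of the last few frames. Calculate the mobile fraction as (F_end − F₀)/(1 − F₀). If the curve is still rising at the end, treat this value as a lower bound.

5. Compare any rise with the frame-to-frame noise. If the curve is flat, do not fit a diffusion coefficient, since there is no recovery time to extract.

6. Repeat on several vesicles, and report the spread together with the disc radius, temperature and observation time.

A disc that stays dark gives a mobile fraction near zero. The correct reading is the ordinary one: the linkers are effectively immobile over this distance during five minutes. The even brightness elsewhere is what an undisturbed contact should show, and no allowance for bond redistribution is needed.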